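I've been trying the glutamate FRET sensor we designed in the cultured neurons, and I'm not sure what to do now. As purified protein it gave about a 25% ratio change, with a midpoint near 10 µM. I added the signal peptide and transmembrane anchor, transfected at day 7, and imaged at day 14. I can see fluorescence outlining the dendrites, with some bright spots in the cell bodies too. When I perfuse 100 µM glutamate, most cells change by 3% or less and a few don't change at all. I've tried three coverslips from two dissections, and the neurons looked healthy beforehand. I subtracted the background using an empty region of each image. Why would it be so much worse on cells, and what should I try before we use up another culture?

My best bet is that much of your fluorescence comes from sensor that never sees the glutamate. The bright spots suggest protein held in the secretory pathway or endosomes, and ER inside dendrites can resemble surface labelling. Some loss on tethering is also common, and 25% leaves little to spare.

These are the causes I would check, likeliest first:

- Intracellular sensor is diluting the response. Reanalyse your existing images using only thin dendrites, excluding bright spots. Then stain live, unpermeabilised cells with anti-GFP to confirm surface expression. If it is poor, use less DNA or a weaker promoter, or change the signal peptide or anchor.
- The sensor is already partly occupied. With a 10 µM midpoint, a few micromolar ambient glutamate uses up a good part of the range. Wash with glutamate-free saline at about 2 mL/min and see whether the baseline shifts. If it does, keep that flow throughout.
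- Anchoring has reduced the range or affinity. Titrate from 1 µM to 1 mM. A response that keeps growing above 100 µM suggests weaker binding or poor delivery, while a low plateau despite good surface expression calls for a longer flexible spacer before the anchor.
- Receptor activation is masking the signal. Glutamate acidifies neurons, which quenches intracellular YFP if that is your acceptor. Add 10 µM NBQX and 50 µM AP5, and check that donor and acceptor move in opposite directions.

Before using more neurons, do the staining and titration in HEK293 cells, which takes two or three days. Also image purified sensor with and without glutamate on the same microscope, because filter bleed-through can shrink the 25% considerably. That gives you the real ceiling to aim for.

If HEK cells respond well, return to neurons with lower expression and image two to four days after transfection. If you mainly need to measure glutamate, iGluSnFR3 gives far larger signals, and it also makes a good positive control for your perfusion.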